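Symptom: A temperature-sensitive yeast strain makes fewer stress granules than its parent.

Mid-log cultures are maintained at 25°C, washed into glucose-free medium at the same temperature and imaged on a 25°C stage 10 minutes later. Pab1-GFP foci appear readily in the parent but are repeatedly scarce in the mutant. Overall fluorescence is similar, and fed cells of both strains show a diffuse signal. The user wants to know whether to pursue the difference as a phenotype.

Interpretation: Scarce foci can be an artifact when ts strains are inactivated by a long incubation at 37°C, which itself inhibits granule assembly. These cultures never left 25°C, so that explanation does not apply. Many ts proteins are partly impaired even at their permissive temperature.

Action: Keep the protocol and treat the difference as a phenotype of the strain. Quantify starved minus fed percentages of cells with foci, scoring blind across three biological replicates. Then restore the wild-type gene and check for rescue to link the defect to the allele.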